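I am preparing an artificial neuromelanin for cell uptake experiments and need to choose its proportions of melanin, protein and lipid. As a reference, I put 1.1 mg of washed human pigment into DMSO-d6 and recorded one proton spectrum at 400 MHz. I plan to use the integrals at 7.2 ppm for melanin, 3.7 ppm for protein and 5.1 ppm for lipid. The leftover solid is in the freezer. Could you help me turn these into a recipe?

Those integrals would build impurities into your recipe. Only about a twentieth of the pigment enters solution, so a first extract exaggerates loosely associated material, even when the blank is clean. The 7.2 ppm peak should not be counted as melanin, whose proton-poor structure is effectively invisible here. Melanin content needs an independent assay.

First, establish which signals stay with your frozen solid. Extract it three more times, each with 0.7 mL of new DMSO-d6 and very slow stirring for 48 hours. There is no need to sonicate. Centrifuge after each round, retaining the pellet and measuring only clear supernatant.

Acquire all extracts alike, including the original, using WATERGATE, 1.5 Hz line broadening and around 8,000 scans, as the 5.1 ppm signal requires. Your proposed melanin and protein markers should both wash away, together with peaks at 4.6 and 5.5 ppm. Dolichol at 1.6, 2.0 and 5.1 ppm should keep appearing.

Next, collect water-suppressed DOSY data, beginning with 32 gradient strengths, 2 ms gradients and a 200 ms diffusion time. Treat species faster than the 5.1 ppm signal as suspect, watching especially 6.5, 8.2 and 8.5 ppm.

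Convert each diffusion coefficient D to a radius, r = kT/(6πηD), then a mass, M = (4/3)πr³ρN. Here k and N are the Boltzmann and Avogadro constants, T is in kelvin, η is 0.0022 Pa·s at 25 °C, and ρ is taken as 1,000 kg/m³. Spherical estimates span roughly 1.4–52 kDa. Free dolichol, at 1.3 kDa, is indistinguishable from the smallest components, so covalent attachment remains unproven.

Then verify by COSY and HSQC that 5.1 ppm connects to protons at 2.0 ppm and carbon near 125 ppm. Count 0.85 and 1.2 ppm separately as saturated chains.

Finally, let the survivors guide your choice of lipids. If possible, check the solid by high-resolution magic-angle spinning NMR, since it appears richer in dolichol. That comparison and the solubility estimate rest on one brain region, and dolichol may not dominate in corpus callosum pigment.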